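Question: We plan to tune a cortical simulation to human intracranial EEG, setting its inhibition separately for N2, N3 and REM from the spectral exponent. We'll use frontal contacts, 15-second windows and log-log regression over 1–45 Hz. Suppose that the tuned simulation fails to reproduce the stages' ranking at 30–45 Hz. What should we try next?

Best answer: Your tuning target comes from a shape chosen in advance. When a model lacks a term, its remaining terms stand in for it and stop meaning what their names say. In decision research, a model that ignores people's habit of repeating older choices reports that habit as dislike of uncertainty.

Your regression lacks a term for the knee, where the spectrum turns downward. A low knee, as in N3, registers as a steep slope, so you would be adding inhibition to imitate a displaced bend. Retuning to 30–45 Hz, where REM is often steepest, just gives another range-dependent ranking.

Refit with log10 P = b − log10(k + f^χ), and check by BIC that the extra parameter is justified in each stage. On the limited evidence available, χ follows neither ranking and barely changes among these stages. Make knee frequency, k^(1/χ), your main target, flag knees outside 1–45 Hz, and ask the simulation to lower its knee in N3 while keeping χ level.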